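Dear colleague,

A bone researcher would naturally assume that mineral seeds more mineral. Yet cell-laden gels mineralized in culture and implanted under mouse skin can lose it within weeks without a bone-inducing factor, possibly because retained growth factors act only briefly.

Likewise, after a gene needed by mouse sperm precursors is deleted, deficient cells die and those that escaped deletion dominate, so late samples understate the damage. In both cases, waiting removes what one came to measure.

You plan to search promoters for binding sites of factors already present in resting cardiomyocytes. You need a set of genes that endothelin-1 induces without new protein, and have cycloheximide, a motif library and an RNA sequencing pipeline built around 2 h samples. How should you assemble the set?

Inheriting that single endpoint would give an early difference time to disappear. Inhibition by cycloheximide is your vanishing mineral, although here RNA catches up, probably through stress signalling and lost feedback repression. Indirect targets would enter your set and dilute its motifs.

Resistance at 2 h does not establish an immediate early gene, even if the drug alone does little. Locate each first rise using 0.5, 1, 2 and 4 h samples. Then compare untreated, stimulated, drug-only and combined cells from that point, typically at 1 and 2 h. Admit genes whose inhibition stays below 20%, and set aside those losing 20–80% early as probable second phase.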